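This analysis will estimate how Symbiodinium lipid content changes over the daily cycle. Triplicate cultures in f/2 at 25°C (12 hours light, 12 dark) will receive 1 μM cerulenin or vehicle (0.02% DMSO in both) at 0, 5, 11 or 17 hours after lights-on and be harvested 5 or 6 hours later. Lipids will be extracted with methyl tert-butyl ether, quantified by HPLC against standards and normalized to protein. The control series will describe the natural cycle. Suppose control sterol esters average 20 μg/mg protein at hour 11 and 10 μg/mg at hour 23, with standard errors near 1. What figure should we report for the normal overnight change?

Let's put the two samples on the clock. Hour 11 is near the end of the light period and hour 23 near the end of darkness, so we have a fall from 20 to 10 μg/mg across essentially one night.

Could the solvent cause that? These cultures received DMSO at hours 5 and 17, so both had six hours at the same concentration. We would need 0.02% DMSO, a very low dose, to act differently enough by day and night to create a twofold gap. That is implausible, and the controls never see cerulenin.

We should also check the denominator. Protein would have to double overnight to explain the result with unchanged sterol esters, which is unrealistic for slowly growing algae in darkness in a mineral medium. Cell division alone shares out both lipid and protein and leaves their ratio intact.

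So we report a normal overnight decrease of about 10 μg sterol esters per mg protein, or 50%, under these culture conditions. Treating the harvests as independent, the standard error of that difference is about 1.4 μg/mg.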